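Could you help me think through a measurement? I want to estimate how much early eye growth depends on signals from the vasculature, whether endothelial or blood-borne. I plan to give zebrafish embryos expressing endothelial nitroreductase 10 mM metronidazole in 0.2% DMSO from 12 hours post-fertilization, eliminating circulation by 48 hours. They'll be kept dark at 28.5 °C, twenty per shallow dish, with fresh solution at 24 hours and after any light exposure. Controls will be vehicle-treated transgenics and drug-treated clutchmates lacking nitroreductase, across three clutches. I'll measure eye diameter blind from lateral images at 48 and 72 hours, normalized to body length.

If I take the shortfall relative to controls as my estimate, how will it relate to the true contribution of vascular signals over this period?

Ablating the endothelium also stops blood flow, so the first question is whether oxygen shortage could shrink the eyes and inflate your estimate. That would require the embryos to depend on circulating oxygen. At 48 to 72 hours, their tissues are only a few hundred micrometres thick, and diffusion through the skin meets their needs. Zebrafish without a heartbeat survive for several days. With twenty embryos per shallow dish, hypoxia should contribute little.

Your drug-treated clutchmates account for metronidazole itself, the vehicle-treated transgenics account for the transgene, and normalizing to length allows for general growth delay.

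The shortfall should therefore be a reasonable estimate of the combined endothelial and blood-borne contribution to eye growth relative to the body, from the time ablation takes effect. Provided the two controls agree, use the drug-treated clutchmates as your baseline and calculate the difference within each clutch. The 72-hour value will be the more informative, since those eyes will have spent at least a full day without circulation.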